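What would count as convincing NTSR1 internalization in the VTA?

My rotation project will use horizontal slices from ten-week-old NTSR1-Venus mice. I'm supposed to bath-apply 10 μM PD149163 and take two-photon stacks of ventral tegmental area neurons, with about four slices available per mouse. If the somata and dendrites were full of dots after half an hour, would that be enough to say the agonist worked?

You would need to show that the dots increased, because these neurons have them in acute slices even before dosing. Take a stack in drug-free solution, apply the agonist, and revisit that field every quarter of an hour for an hour. Express vesicle-sized puncta as a change from that slice's first stack. A convincing response climbs above untreated and antagonist-only controls, usually within about 30 minutes.

The antagonist control is there because I'd first try keeping your slices in SR48692. After 30 minutes of recovery at 33 °C in cutting solution, hold them in the same solution with 1 μM SR48692 right up to imaging. You will still have dots at baseline, and 10 μM PD149163 will still produce plenty of new ones.

It isn't yet clear that this improves on regular recovery, so use your first mice to find out. Pretreat two slices from each, leave two without, stimulate all four, and count blind. Stay with SR48692 if it repeatedly gives a larger rise, or fewer starting dots without a slower or smaller rise. Otherwise, go with regular recovery.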